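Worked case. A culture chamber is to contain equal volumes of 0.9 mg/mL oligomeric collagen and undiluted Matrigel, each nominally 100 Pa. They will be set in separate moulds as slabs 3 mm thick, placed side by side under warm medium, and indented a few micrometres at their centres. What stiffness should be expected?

The rigid floor might seem a concern, but the slabs are far too thick for such shallow probing to sense it. A half-and-half recipe also calls to mind mutual dilution, which weakens networks disproportionately. Stirred together as liquids, these materials hold their G′ at about 25% Matrigel but become softer than either at 50–75%, probably as fibrils thin out and lose contact.

That requires them to assemble in a shared volume. Here each sets alone at full concentration, and placing finished slabs together dilutes neither. Expect each centre to retain the stiffness of its pure gel, a shear modulus near 100 Pa, and indent as planned.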